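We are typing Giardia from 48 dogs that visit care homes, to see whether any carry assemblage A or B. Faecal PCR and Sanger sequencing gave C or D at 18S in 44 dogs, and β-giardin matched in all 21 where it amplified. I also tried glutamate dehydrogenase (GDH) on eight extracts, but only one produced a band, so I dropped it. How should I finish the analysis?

Bring GDH back for every dog, including the 21 with matching results, and sequence that band. Genotyping PCRs favour different assemblages in mixed infections. Both 18S and β-giardin often leave B unseen, even in clean chromatograms, and β-giardin can miss A too. GDH may work in only a minority of extracts yet supply your only evidence of B.

First, test your primers on known mixtures of A or B with C or D. This matters because the evidence for each assay's preferences is limited and may not transfer between protocols. Consider assemblage-specific PCRs if gaps remain.

Next, list everything found in each dog. Two D results and one B probably mean D plus B, although you should repeat surprises because contamination or recombination can also cause disagreement.

Score reliable A or B as "yes". Score "none detected" only where assays capable of exposing both in mixtures succeeded. All other dogs are "undetermined", as your 21 are now. Present the positive fraction as a minimum, with the undetermined count beside it. Carriage alone would not demonstrate transmission to residents.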